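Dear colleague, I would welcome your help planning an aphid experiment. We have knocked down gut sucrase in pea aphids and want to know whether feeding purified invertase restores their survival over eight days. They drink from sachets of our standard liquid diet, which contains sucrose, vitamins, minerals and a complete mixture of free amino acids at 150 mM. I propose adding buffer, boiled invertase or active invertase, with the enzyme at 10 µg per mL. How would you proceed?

Your three groups will do. I would add an unrelated protein and budget for partial rescue by boiled enzyme if the defect cut the animals off from their dietary protein, since a tiny supplement can then be nourishing. Your aphids drink abundant free amino acids, so the invertase adds nothing of consequence as food.

Expect the boiled group to resemble buffer, and size the experiment for the smallest rescue you care about. Check both preparations for activity, assign cages at random and record deaths daily. Then compare active with boiled invertase, accounting for cages.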